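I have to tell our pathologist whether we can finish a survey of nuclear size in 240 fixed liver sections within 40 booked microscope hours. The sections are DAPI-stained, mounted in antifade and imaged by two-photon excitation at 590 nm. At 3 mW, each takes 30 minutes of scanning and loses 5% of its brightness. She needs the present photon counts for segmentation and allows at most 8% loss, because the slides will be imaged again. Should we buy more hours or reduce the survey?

We need 120 hours at present, so the answer depends on what extra power costs in bleaching. Assuming squared signal and cubic bleaching, going to 6 mW would double the dose and lose about 10%. I would then ask for more hours, perhaps needlessly, because that exponent is a poor guess for fixed DAPI at 590 nm.

Better starting values are s ≈ 1.7 for signal and b above 1 but at most 2 for bleaching. Doubling power then divides scanning time by 2^1.7, giving about 37 hours. Taking b = 2, the dose rises by 2^(b−s), about 1.2 times, for a loss near 6%. Both fit, although slide changes could use up the spare hours.

These exponents have little evidence behind them, so I will check before promising anything. On fresh fields at 3, 4.5 and 6 mW, I will measure signal S and bleaching rate k per frame. S fixes the frame number N, and 1 − exp(−kN) must stay below 0.08. If nuclear sizes also agree at matched counts, we can keep all 240 sections.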